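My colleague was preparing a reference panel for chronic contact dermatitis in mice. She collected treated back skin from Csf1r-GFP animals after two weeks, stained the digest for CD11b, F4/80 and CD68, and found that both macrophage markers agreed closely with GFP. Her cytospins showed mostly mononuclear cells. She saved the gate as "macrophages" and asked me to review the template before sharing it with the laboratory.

Checking that the markers agree is most people's first move, but it cannot validate this gate. Ly6G+ cells that probably do not descend from monocytes can match this entire profile in inflamed skin, even dominating older lesions. She should rerun the panel with Ly6C and Ly6G (1A8, since Gr-1 binds both), splitting the subsets first. Separate CX3CR1 reporter mice would strengthen the assignment. Whether dermatitis produces these cells is uncertain, and the rerun will show it. Until most prove Ly6G−, the gate should read "CD11b+ myeloid cells."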